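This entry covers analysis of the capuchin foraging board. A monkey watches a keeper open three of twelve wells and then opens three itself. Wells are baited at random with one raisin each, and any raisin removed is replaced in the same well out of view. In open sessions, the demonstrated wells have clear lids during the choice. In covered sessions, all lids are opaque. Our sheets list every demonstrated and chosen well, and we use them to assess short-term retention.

A quick comparison of raisin totals could assign poor retention to an animal that remembered every well. Hiding a demonstration can lead some human adults to repeat it whole, failures included, despite practice. That evidence is narrow and may not extend to capuchins, so check each animal. Steps 3 and 4 matter most.

1. Balance demonstrations of zero to three raisins across session types, because poor demonstrations expose copying best.

2. Plot each animal's rates of skipped baited wells (M) and repeated empty wells (F), counting demonstrated wells only. Pooling would conceal a subgroup.

3. Mark trials matching all three wells, except after three-raisin demonstrations. Mark trials avoiding all three, except after zero-raisin demonstrations. In those excepted cases, the pattern is simply good foraging.

4. Classify animals showing either pattern on at least half their eligible trials, separately for each session type. Compare prevalence to see whether covering changes strategy. Inspect the distribution and vary the threshold, since it is a convention.

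5. Check for accidental matches. An animal recalling only the h raisins shown and guessing the rest matches with probability 1/C(12−h, 3−h), where C counts combinations. For one raisin this is 1/55, so frequent matches are unlikely to be luck.

6. Graph errors against raisins shown. Copiers make none after perfect demonstrations, while animals that forget raisins still omit some.

7. Compute expected raisins lost as (1−p)M + pF, with p the chance that an undemonstrated well is baited. Give the session difference with and without habitual copiers to show where the loss lies. Keep this descriptive, because covering can determine who copies.

8. Probe memory for places and contents separately before explaining any copying, because an animal may recall where the keeper reached but not what was there.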